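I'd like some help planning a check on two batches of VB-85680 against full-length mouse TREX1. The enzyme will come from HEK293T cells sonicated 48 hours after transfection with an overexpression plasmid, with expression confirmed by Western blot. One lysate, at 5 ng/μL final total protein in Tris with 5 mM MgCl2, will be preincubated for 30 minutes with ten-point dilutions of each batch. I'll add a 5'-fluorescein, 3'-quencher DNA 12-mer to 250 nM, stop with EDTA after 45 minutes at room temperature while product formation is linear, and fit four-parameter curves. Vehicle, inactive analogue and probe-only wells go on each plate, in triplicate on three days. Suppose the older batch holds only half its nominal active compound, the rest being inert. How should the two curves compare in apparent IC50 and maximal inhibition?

TREX1 removes the 3' quencher, so fluorescence during the linear phase tracks nuclease activity, and inhibition depends on the concentration of active compound. Host nucleases could also cut the probe, but overexpressed TREX1 should dominate in such dilute lysate. Any resistant activity would also set the same floor for both batches, since they share one lysate, leaving their IC50 ratio intact.

The older batch should therefore show about twice the apparent IC50, a parallel rightward shift of 0.3 log units, with the same slope and maximal inhibition. Extend the dilutions high enough for both curves to plateau, and compare the IC50 values within each day.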